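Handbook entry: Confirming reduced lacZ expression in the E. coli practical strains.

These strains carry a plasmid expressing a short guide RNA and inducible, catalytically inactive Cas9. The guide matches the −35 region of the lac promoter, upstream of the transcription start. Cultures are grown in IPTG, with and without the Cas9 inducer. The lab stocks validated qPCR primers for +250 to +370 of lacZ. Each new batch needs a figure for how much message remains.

The usual assay is a single amplicon within the gene, and its weakness appears when an antisense RNA pairs with the message. The paired site may then be lost while downstream RNA lingers, which calls for one primer inside that site and one outside. Support for that effect is narrow and inconsistent, so antisense users should compare both positions themselves.

Here the guide directs Cas9 to promoter DNA that lies outside the lacZ transcript. Fewer transcripts are started, and there is no paired site on the message to be lost selectively. Use the stock primers.

1. Grow at least three independent cultures per condition, and include a strain with a non-targeting guide. This separates repression from the effects of inducer and Cas9 production.
2. Harvest at matched density after several generations of induction, and stabilise the RNA immediately. Repression takes time to establish, and bacterial messages turn over within minutes.
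3. Treat the RNA with DNase and reserve some for a control without reverse transcriptase. Chromosomal lacZ would otherwise make repression look weaker.
4. Reverse-transcribe equal RNA amounts with random primers, so that target and reference come from one preparation.
5. Amplify lacZ and a stable reference gene, including water blanks. Inspect the melt curves, because primer dimers can inflate a weak signal.
6. Subtract the reference Ct from the lacZ Ct in each sample. Subtract the uninduced difference from the induced difference to obtain ΔΔCt. The fraction remaining is 2^(−ΔΔCt), provided both products roughly double each cycle.
7. Record that fraction with its spread across cultures. Accept a decrease as repression if the non-targeting strain holds steady.

If the signal does not fall, check Cas9 induction and the guide construct. Moving the amplicon is unlikely to reveal hidden repression, because blocking initiation reduces every part of the message.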